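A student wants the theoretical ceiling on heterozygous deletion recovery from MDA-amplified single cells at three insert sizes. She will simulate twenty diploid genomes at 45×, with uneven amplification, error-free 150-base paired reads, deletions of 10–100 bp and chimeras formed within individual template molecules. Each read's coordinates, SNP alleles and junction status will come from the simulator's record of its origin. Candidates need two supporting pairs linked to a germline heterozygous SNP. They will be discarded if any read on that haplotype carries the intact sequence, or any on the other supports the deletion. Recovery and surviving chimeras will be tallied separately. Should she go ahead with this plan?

What the tally will register is the fraction of simulated deletions that have two supporting pairs linked to a heterozygous SNP and no contradicting read, when every read's origin is known. It is meant to represent the best recovery these calling rules allow at each insert size. That reading holds if true deletions are lost only through limits on the available information, and not through mistakes in handling it.

The strict discard rule is the likeliest place for such a mistake. With aligned reads, one ending just beyond a deletion can be placed as though it carried intact sequence, and a single such read would veto a true event. Here, however, coordinates and junction status come from the simulator's record, so that misplacement cannot occur. A miscalled SNP could likewise put a read on the wrong haplotype, but the reads are error-free and their alleles are also taken from the record.

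Chimeras could trigger a false veto if they joined one homologue's SNP allele to the other's deletion site. These form within individual template molecules, so they preserve haplotype, and a template carrying a deletion has no intact copy of that sequence to contribute. They can still imitate deletions, and some may survive where uneven amplification leaves no intact read to contradict them. Because survivors are counted separately, they cannot inflate recovery.

The remaining losses arise when a deletion lies too far from a heterozygous SNP, or when its haplotype yields too few pairs covering both junction and SNP. Those are the limits she wants to measure, and their dependence on insert size is the purpose of the comparison. Real libraries would add sequencing errors, alignment ambiguity and some chimeras between molecules, but leaving these out is appropriate for a ceiling under the stated depth, amplification model and rules.

Each step from the tally to its intended meaning is thus secured by the way the simulation is built. She should go ahead as planned.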